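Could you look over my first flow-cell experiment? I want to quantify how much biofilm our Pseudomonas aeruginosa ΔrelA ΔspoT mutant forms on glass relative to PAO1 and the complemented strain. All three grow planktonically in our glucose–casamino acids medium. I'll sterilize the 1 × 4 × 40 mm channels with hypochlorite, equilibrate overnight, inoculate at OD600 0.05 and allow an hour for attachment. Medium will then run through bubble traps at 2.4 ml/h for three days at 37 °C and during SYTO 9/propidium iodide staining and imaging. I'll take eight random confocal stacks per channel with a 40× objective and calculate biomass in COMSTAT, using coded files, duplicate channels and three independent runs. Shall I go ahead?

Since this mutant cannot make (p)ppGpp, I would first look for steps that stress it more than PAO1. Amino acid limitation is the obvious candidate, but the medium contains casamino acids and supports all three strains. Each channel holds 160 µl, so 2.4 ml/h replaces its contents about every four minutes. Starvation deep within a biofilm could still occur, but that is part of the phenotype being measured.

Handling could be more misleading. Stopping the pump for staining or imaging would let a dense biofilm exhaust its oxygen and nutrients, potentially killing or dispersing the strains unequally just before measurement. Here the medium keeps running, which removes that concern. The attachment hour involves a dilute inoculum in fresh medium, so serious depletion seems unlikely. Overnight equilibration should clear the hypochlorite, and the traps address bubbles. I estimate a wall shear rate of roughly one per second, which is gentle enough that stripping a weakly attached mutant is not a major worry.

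But is that flow strong enough to remove cells that never attached? It corresponds to a wall stress of only about a millipascal, and fluid a few micrometers above the glass moves just a few micrometers per second. Replacing the bulk medium every four minutes therefore need not clear settled cells or loose clumps. The dyes will stain them, and COMSTAT will count them as biofilm. Propidium iodide cannot sort this out, because a living cell can be unattached too.

The error would probably be unequal. Loose material would add little to a thick PAO1 biofilm, but could make up much of the signal from a poorly adhering mutant. A severe defect would then look partial, and every replicate would share the bias.

I would add one step before staining: flush every channel identically with complete medium at 37 °C. Choose the rate and duration on spare PAO1 channels, raising the flow until drifting cells disappear and retained material levels off without established structures tearing. View the same fields by transmitted light before and after, since fragile biofilm may also leave. Then return to 2.4 ml/h, stain and quantify, counting only the retained material as attached biofilm.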